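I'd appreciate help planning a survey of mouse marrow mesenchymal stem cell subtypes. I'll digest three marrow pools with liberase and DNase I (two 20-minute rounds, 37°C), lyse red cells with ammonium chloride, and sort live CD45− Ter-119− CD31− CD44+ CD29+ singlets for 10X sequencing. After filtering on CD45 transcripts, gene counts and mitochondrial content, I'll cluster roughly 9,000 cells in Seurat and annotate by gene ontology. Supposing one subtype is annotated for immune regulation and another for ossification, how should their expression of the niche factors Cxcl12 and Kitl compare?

The comparison depends first on which cells your gate collects. CD44 is a familiar marker of cultured MSCs, but they largely acquire it in culture. Freshly isolated mouse marrow stromal progenitors, including the Lepr-positive cells richest in Cxcl12 and Kitl, are mostly CD44-negative or low. Requiring CD44 would discard much of the population you want, and CD29 is too widely expressed to add specificity.

What would you collect instead? The CD45− Ter-119− CD31− fraction contains many haematopoietic cells, particularly CD44-positive erythroid and B-lineage precursors with little surface CD45. Stroma is so rare that these could dominate your 9,000 cells. Filtering on CD45 transcripts won't remove them, because Ptprc is low in those cells and often goes undetected in 10X data. Gene ontology could then label a lymphoid or myeloid cluster as immune-regulatory, while a few shared genes can earn an ossification label.

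I would therefore expect Cxcl12 and Kitl to be low or absent in most clusters, with no interpretable contrast between MSC subtypes. If the ossification cluster contains real stroma, it will probably exceed the immune cluster, especially for Cxcl12, but that would reflect stroma versus blood cells.

Drop the CD44 requirement, add CD71 and CD19 to your exclusion channel, and enrich using PDGFRα, LepR or CD51. Before naming clusters, check Pdgfra, Lepr and Col1a1 against Cd79a, Gata1, Car1 and S100a8. In verified stroma, expect both niche factors to be highest in Lepr/Adipoq cells and to fall with osteoblast maturation.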